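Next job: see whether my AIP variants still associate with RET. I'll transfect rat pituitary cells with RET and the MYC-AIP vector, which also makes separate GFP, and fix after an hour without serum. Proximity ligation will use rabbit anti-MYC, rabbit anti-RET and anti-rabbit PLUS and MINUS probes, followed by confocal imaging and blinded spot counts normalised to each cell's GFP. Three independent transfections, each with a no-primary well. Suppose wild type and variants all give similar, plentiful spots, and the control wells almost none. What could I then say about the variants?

A proximity ligation spot forms when a PLUS probe and a MINUS probe sit within a few tens of nanometres. It reports two different proteins only if each probe is restricted to one of them. Here both primaries are rabbit and both probes recognise rabbit IgG, so PLUS and MINUS can bind the same primary molecule. Anti-MYC bound to AIP can produce spots without RET, and anti-RET can do so without AIP. This is the arrangement used to detect single proteins, so it could readily account for all the plentiful signal.

The nearly empty control wells argue against the probes sticking nonspecifically, but they lack the antibodies that cause this problem. Normalising to GFP adjusts for transfection level without making the spots specific to a complex. Chance proximity between overexpressed proteins could add signal too, although that becomes important only once the assay requires both partners.

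Nothing could therefore be concluded about whether the variants associate with RET. A variant that had lost binding completely would probably look like wild type, because the counts mainly reflect the abundance of antibody-bound protein. Running each primary alone with both probes should confirm this by giving many spots. The experiment needs primaries from different species, such as mouse anti-MYC and rabbit anti-RET with matching probes, or primaries directly conjugated to PLUS and MINUS oligonucleotides. Single-primary wells and a similarly expressed, non-binding MYC-tagged protein would then establish the background for judging the variants.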